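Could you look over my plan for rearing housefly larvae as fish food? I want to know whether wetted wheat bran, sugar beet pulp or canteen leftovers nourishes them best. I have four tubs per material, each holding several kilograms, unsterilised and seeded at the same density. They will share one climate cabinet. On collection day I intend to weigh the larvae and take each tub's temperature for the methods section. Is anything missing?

Put a temperature logger in the centre of every tub from the moment you fill it, or probe there at least daily. Microbes can warm one material early, while growing larvae warm another late. With black soldier flies, feeds sharing a room can differ by more than 20 °C and then converge, so your collection-day reading could miss an overheated spell. The gap in housefly tubs may be different, and your own curves will tell you.

Each day, also record pH, edge temperature and where the maggots gather, since they may escape the centre. Weigh a sample and calculate percent growth per day as 100 × ln(later weight / earlier weight) / days elapsed. Plot these together, look for slowing during or after hot spells, and count survivors.

If temperatures track each other throughout, heat is of little concern. Otherwise, your ranking reflects both the food and the environment it produced. To test heat itself, rerun each material cooled and uncooled at equal ration, moisture and density, checking that the cooled curves coincide. A narrower weight gap points to heat.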